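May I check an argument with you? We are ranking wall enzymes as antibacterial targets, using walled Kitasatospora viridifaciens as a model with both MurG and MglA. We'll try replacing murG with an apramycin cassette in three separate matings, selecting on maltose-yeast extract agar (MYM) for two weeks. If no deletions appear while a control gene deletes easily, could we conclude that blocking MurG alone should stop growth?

No conclusion about growth follows directly from a test of whether a new mutant can be isolated. Isolation requires a cell to get through the loss of a function as well as to live without it, and a particular environment may permit only the latter. An easy control deletion shows that your tools work, but it needn't face the same hurdle.

Your supposed result is what to expect on MYM, and it could overrate MurG as a target. MglA can substitute, and an established murG mutant grows and sporulates normally on that very agar. Nobody knows why it can't be recovered there, and the evidence is qualitative.

Make the deletion on high-sucrose LPMA (20% sucrose) before judging the gene. Incubate at 30°C, apply apramycin at 50 µg/mL after roughly 20 hours, and do all restreaking and backbone screening on LPMA. Use sensitive PCR to exclude surviving copies of murG. Then shift independent mutants to MYM without delay, and compare them with the parent after about seven days, remembering that normal growth shows the gene is dispensable but leaves the effect of suddenly blocking MurG to be tested separately.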